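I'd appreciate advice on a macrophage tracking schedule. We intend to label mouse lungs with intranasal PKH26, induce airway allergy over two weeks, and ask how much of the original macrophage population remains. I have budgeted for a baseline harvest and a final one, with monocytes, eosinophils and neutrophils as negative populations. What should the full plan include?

The most valuable addition is a look at dendritic cells while challenges are under way. In BALB/c mice receiving house dust mite, the CD11b-positive dendritic cell gate gains a passing dye signal, although your three negative populations stay essentially clear. Your schedule could therefore overstate specificity, and other models need checking too.

Sample early and late in challenge week. Include dye with allergen, dye with time-matched saline, and allergen alone, which sets your thresholds. Start with three or four mice per group, recognizing that a weak signal or a single negative day may leave the question open.

Draw all population gates before inspecting PKH26. Dendritic cells share CD11c, CD11b and MHCII with interstitial macrophages, so separate them as CD68-low and CD68-high respectively. If they show dye, try stricter CD64 and MerTK gating and verify your macrophage findings.

Expect both macrophage gates to begin about four fifths positive. Pooling would conceal an interstitial decline, which can reflect recruitment or dye dilution. Report alveolar and interstitial counts and fractions against their respective baselines.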